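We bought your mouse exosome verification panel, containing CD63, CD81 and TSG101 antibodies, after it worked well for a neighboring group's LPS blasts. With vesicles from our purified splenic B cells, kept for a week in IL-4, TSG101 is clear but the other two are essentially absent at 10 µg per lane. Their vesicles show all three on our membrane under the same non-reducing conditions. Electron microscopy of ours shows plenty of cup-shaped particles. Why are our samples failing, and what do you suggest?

Your samples are probably fine, and I suggest blotting for CD9, which the panel lacks. The tetraspanins on mouse splenic B cell vesicles depend on the stimulus. After a week in IL-4 alone, CD9 is usually detectable while CD81 and CD63 often are not. LPS brings up CD81, and LPS plus IL-4 makes both strong. Your neighbors' result fits this and shows that the antibodies and blotting work.

Two other causes are worth excluding. If your medium contains FBS, bovine vesicles can contribute TSG101, CD9 and cup-shaped particles. A week in IL-4 can also cause considerable cell death, adding debris that contains TSG101 and inflates your protein reading.

To tell these apart, process an equal volume of unused complete medium and blot it beside 10 µg of your vesicles and cell lysate, without reducing agent. Probe for mouse CD9 (about 22 to 27 kDa), TSG101 and calnexin. Accept the preparation if CD9 is clearly above the blank and calnexin appears only in the lysate. Comparable CD9 or TSG101 in the blank implicates serum, and calnexin in your vesicles indicates debris. If CD9 is missing, check the antibody on your neighbors' vesicles, and try MHC class II or CD19 as your marker.

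If serum or debris shows up, use vesicle-depleted serum, collect over 48 to 72 hours while viability is high, and clear at 300, 2,000 and 10,000 × g. For more yield, scale up the cell number. Adding anti-CD40 at about 5 µg/mL or LPS at 10 µg/mL also helps, but changes the vesicles you are studying. Compare lanes by producing cell number if serum distorts protein measurements.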